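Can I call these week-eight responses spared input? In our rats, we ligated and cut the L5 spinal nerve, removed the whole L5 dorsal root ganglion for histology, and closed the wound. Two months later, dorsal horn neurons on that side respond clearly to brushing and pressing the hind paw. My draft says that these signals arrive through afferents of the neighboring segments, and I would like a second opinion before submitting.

A quick verdict of "mixed spared and regenerated L5 input," based on the eight-week delay, would be wrong for your animals. Your sentence is fine.

That warning belongs to ordinary L5 ligation and transection, where the sensory cell bodies remain in place. Their axons can slip around the tie in a barely visible strand, reconnect with the sciatic nerve by two weeks and reach the foot in three to four. Assigning late responses to spared fibers then requires testing that connection or re-cutting it.

You removed the ganglion, however. With the L5 sensory neurons gone, there is nothing to regenerate that afferent route, however long you wait. Re-cutting the stump would add nothing, and there would be no L5 ganglion in which to look for tracer.

Go ahead with the usual analysis. Subtract background firing from the brush and pressure responses, compare them with your controls, and attribute the input to the remaining segments. State the ganglion removal clearly in your methods so that readers can see why the attribution holds.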